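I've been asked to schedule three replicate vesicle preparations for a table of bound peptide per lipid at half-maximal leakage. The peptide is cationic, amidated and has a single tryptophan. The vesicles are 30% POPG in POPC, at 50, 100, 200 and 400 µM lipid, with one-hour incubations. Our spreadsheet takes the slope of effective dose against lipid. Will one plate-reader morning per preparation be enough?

Before booking anything, I notice that every replicate would infer a quantity from its consequence. Such an estimate can carry along whatever happens between the two, and repetition only makes that bias more precise.

My consequence is irreversible dye loss, which probably depends on translocation and defects as well as binding. Even excellent lines give only apparent partition coefficients, which can be severalfold above those from tryptophan emission. The evidence is narrow, so I can't apply a correction, but my three replicates could agree nicely and all overstate the load a membrane tolerates.

So each preparation also needs a spectrofluorometer session to measure free peptide. I'll incubate dye-free samples for the same hour, in the same buffer at the same temperature, then record stirred spectra with 280 nm excitation. After blank subtraction I'll fit two log-normal bands, taking the free band's shape and calibration from a known solution in buffer. Total minus free, divided by lipid, goes in the table. The coefficient can change non-monotonically with peptide and lipid, so the booking must cover all four lipid levels, with doses bracketing half-maximal leakage at each.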